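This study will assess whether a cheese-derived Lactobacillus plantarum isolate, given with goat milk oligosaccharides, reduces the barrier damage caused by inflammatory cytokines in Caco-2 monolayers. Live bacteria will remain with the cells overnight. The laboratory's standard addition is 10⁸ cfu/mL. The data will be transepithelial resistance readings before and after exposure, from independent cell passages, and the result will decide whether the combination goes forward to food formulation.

Efficacy will be assessed across starting densities. For L. rhamnosus with bovine milk oligosaccharides on toxin A-challenged T84 cells, protection peaks at 10⁵ cfu/mL and is absent above 10⁷. Whether this isolate, model and challenge behave similarly is open, so failure at the standard addition alone will not count as inactivity.

Tenfold inocula from 10⁴ to 10⁸ cfu/mL will be applied directly to the cells, without antibiotics, both with and without oligosaccharides. Controls will comprise cytokines alone, cytokines with oligosaccharides, matched broth carry-over, and a positive reference verified in this model.

The outcome will be final resistance as a percentage of baseline. At each density, the combination will be compared with the challenge control and with each component, treating passage as a block. Dose selection will use challenged combination wells, and will not rest on bacteria-only or unchallenged readings. Acidified wells will not be excluded.

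If no density protects despite a working reference, the oligosaccharide dose or pairing will be reconsidered. A superior lower inoculum will be confirmed independently and adopted. If the standard addition protects equally well, it will be retained.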